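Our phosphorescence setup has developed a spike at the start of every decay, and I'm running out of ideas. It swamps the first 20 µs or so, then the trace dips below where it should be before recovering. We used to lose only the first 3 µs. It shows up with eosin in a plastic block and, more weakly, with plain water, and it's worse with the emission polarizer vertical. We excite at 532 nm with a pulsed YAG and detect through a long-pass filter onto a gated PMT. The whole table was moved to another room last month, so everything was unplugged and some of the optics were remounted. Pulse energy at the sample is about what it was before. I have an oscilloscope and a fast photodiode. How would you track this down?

My best bet is that scattered 532 nm light is overloading the PMT, with the dip being detector or preamplifier recovery. The signal from water and the polarizer dependence both fit. The likeliest cause is a remounted filter that is tilted, swapped or leaking around its edge, followed by a gate that no longer covers the laser pulse.

First, cap the PMT and fire the laser. If the spike survives, it is electrical, so check grounds and move signal cables away from the Q-switch leads.

If it disappears, check that the correct filter is square to the light, facing the right way and sealed at its edges, and that the beam dump and back reflections are properly placed. Coloured glass can itself luminesce, so put a 532 nm notch or dielectric long-pass filter ahead of it.

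Next, display the photodiode at the sample alongside the gate pulse. The PMT should be off during the flash and turn on a microsecond or two later. Check polarity, termination and whether the trigger was reconnected to lamp sync instead of Q-switch sync.

If only the dip remains, bypass the preamplifier and check for DC coupling and the original load resistance. Troubleshoot with water at reduced PMT voltage to protect the tube, then confirm that the eosin block gives its old lifetime.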